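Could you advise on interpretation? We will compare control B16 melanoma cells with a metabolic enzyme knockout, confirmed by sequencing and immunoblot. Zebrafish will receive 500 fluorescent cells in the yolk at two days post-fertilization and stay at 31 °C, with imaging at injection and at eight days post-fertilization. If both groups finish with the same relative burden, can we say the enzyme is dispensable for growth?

Residual enzyme is the usual objection to a negative result, but your validation answers that. The weakness is that you would be inferring equal histories from equal endings. Wherever gains are later removed, unlike paths can meet. Some transcripts, for instance, lag when cycloheximide blocks protein synthesis but later draw level, probably through stress signalling and missing repressors, and so are wrongly judged independent of new protein.

Your enzyme could be dismissed in the same way. Controls might outgrow the knockout before both are cut back to similar remnants.

So that result would show only equal final burden. In yolk, B16 can expand and then drop steeply at five to six days post-fertilization, probably through host immunity. Not every lab sees this pattern, and cells that grow elsewhere may never grow in yolk. Check both lines with daily imaging in yolk and perivitelline space at 31 °C. Then compare them at a site where controls expand, using peak over starting burden if the pilot shows a peak, and final over starting burden if it doesn't.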